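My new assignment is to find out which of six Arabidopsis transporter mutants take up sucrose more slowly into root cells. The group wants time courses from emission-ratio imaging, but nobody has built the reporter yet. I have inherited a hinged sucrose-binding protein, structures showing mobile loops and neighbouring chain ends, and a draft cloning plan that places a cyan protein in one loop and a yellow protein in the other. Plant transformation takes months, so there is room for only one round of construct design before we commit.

I should fuse the fluorescent proteins to the two ends of the intact binder and screen circular permutants before transforming any plants. A reporter that cannot close would give flat traces in every line, hiding any transport defect.

The draft risks exactly that, because two bulky insertions can disrupt folding or closure. Neighbouring ends can yield more working sensors, probably because binding reorients the fluorophores. The evidence is limited, so exposed loops away from the pocket remain my fallback.

I will cross five donors with five acceptors, native and permuted, and record spectra of all 25 at low and high sucrose. Hits must show reproducible, opposite changes in the two peaks, in either direction. Next I will vary each linker independently over three, five and seven residues, and confirm reversible FRET by donor lifetime.

Because fusion can alter selectivity, I will titrate with sucrose, competing sugars and mixtures. Only after recalibrating in root cytosol will I convert ratios to concentrations and compare how fast sucrose rises in the mutants.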